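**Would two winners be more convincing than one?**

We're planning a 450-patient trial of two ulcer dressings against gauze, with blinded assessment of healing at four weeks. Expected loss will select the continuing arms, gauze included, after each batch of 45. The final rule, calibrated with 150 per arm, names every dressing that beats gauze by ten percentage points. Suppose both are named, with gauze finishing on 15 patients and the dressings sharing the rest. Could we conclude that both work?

**Best answer**

Both comparisons would rest on one reference, whose own results helped end its measurement. In any field, a baseline that stops being sampled during a bad run keeps that bad run, and everything compared with it looks better. Agreement among those comparisons is weak reassurance, since they share the error.

Here the baseline is gauze. If its true healing rate is 30%, one or two healed ulcers among 15 would be nothing extraordinary. Hundreds of further dressing patients would do nothing to correct that, and you could recommend two products that are no better than gauze. They might work, but your calibration wouldn't describe the risk of that mistake.

Expected-loss dropping can raise familywise type I error above target even though the total and the final decision rule never change. Preserved early luck is the probable reason, although that explanation is untested.

Before recruiting, confirm that the single-stage design meets your power target with type I error to spare. Then simulate identical healing rates with dropping switched on and the total held at 450. Enlarge the first stage by 45 patients at a time until familywise error meets your target, and recheck power. If you also want early stopping, settle that first stage before choosing the threshold.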